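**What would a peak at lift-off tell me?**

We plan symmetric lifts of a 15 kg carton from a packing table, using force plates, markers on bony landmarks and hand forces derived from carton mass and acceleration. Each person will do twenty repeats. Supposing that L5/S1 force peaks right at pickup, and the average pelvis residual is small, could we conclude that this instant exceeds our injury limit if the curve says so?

**Best answer.** Random scatter is the usual worry, but twenty repeats should handle that.

Repetition won't fix a built-in assumption, whose error lands in the outputs every time. Brain imagers who impose too few networks get extra connections, probably because separate signals are forced together.

You impose full hand support while the table still helps, so you could report an exceedance that never occurs.

Mass-derived forces are untrustworthy in the first and last quarters of handling. They can raise peaks by up to about 25% and drag them towards pickup or placement. Not every lab finds this, so check. Your average can hide it: the maximum vertical pelvis residual should be below 5% of peak net external force. Before comparing with an injury limit, confirm the peak using instrumented handles.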